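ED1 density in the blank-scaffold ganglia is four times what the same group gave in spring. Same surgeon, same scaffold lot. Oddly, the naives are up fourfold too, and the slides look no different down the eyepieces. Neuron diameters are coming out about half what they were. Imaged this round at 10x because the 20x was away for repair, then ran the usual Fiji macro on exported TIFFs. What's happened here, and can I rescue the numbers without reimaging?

Your macro is almost certainly applying the 20x calibration to 10x images. That halves lengths and quarters areas, quadrupling density. You can very likely rescue the numbers.

1. Get the true pixel size from the original files or a stage micrometer. With the same camera and binning, it should be double the 20x value.
2. Correct it in Image Properties and any hard-coded Set Scale line, and clear any global scale.
3. Halve pixel-based radii and quarter pixel-based area limits, leaving micron values alone, then rerun.
4. Check that neuron diameters and naive densities match spring.

Dividing densities by four is only approximate, because the size filters were wrong too. Hand-count a few fields before pooling rounds, since 10x can miss or merge small cells. If a bias remains, express each round relative to its own naives.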